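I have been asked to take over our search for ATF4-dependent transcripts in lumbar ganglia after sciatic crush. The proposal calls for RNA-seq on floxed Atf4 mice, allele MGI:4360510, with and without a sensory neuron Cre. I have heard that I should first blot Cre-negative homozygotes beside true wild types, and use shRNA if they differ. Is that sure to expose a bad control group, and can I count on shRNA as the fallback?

Yes, the blot exposes this defect, provided I induce the protein and can see it in wild types. Wild-type ganglia make ATF4 24 hours after crush. In at least one colony of this line, Cre-negative homozygotes make none that can be detected, although p-c-Jun rises normally. If ours are the same, the proposal compares two deficient groups, and I would miss real targets. I will assume they are until I have looked.

I need heterozygote crosses to give me about three homozygotes and three wild-type littermates, all free of Cre. I will crush one nerve in each, collect ganglia from both sides the next day, and probe for ATF4, p-c-Jun and a loading control. If p-c-Jun stays flat or the injured wild types lack a convincing band, I have a technical problem to fix before reading anything into the homozygotes.

Could I take a shortcut? A quick qPCR for Ddit3 and Ppp1r15a would fool me, since both still go up in deficient ganglia. Chac1 and Eif4ebp1 induction does drop, but protein is what I need to know about. Sequencing would show the changed splice donor that probably explains the defect, without telling me how much ATF4 is left. Even if our stock has had neo removed, I would still run the blot.

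As for shRNA, it is workable, but I cannot expect a knockout. Delivered by AAV2 to the retina, it does reduce Chac1 induction after optic nerve crush. Transduction is uneven there, and even well-transduced regions are only partly suppressed. In ganglia I would have to measure the knockdown myself, and an unchanged transcript could still depend on ATF4.

So the Cre cohort waits. If our homozygotes match wild types and Cre removes the band, I will follow the proposal. If not, I will sequence wild-type ganglia given Atf4 shRNA or control shRNA.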